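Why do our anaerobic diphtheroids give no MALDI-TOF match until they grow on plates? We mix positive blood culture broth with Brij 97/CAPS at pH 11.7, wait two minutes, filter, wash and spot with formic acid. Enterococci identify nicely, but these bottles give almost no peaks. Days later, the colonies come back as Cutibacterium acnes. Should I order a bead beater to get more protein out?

Harsher extraction is the usual remedy for a Gram-positive organism, but it only works if the cells are still there. C. acnes reportedly lyses in this buffer and is lost through the filter, as often happens with Neisseria meningitidis. A thick wall is no guarantee, and your enterococci say little about another species.

That explanation has little data behind it, and not every laboratory sees the same thing, so test it before buying anything. Your colony results already clear the database.

Divide a blood-free suspension into two equal portions. Treat one with buffer and one with saline for two minutes, then filter and wash identically. Run E. coli alongside. Compare spectra and count retained cells under the microscope, since intact cells can identify even when dead. Calculate relative recovery as the buffer count divided by the saline count.

A low ratio, with a good spectrum only from saline, implicates the buffer. Do not extend the incubation. Keep identifying colonies from anaerobic subculture of untreated broth while you validate milder lysis or detergent-free centrifugation.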